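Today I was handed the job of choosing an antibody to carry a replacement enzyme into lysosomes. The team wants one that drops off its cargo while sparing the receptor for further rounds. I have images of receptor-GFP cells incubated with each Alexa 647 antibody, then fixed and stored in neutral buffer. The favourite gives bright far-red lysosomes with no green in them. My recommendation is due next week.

First I need to reimage the candidates after permeabilization, using 0.25 mg/mL saponin in neutral PBS for 20 minutes at room temperature. As things stand, an antibody that drags its receptor into lysosomes could look just like one that spares it. GFP goes largely dark in acid while the antibody's dye does not, and I cannot count on fixative or storage buffer to undo that.

I will prepare duplicate dishes loaded with fixable dextran, fix both, and permeabilize only one. With the microscope settings locked, I will measure GFP minus background inside the dextran outlines. Untransfected cells and cells without antibody will supply my baselines. The acid explanation is unproven in fixed cells and the effect may not generalize, which is why I want duplicates.

If the favourite reveals antibody-dependent lysosomal GFP, I cannot call it receptor-sparing from these pictures. If it reveals none, I will check with receptor staining and lysosomal protease inhibitors. Either way, my ranking also needs total receptor over 24 hours, measured with a noncompeting probe.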